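At high doses, a plant hormone still weakly triggers a receptor that was re-engineered to obey a different compound. The binding pocket probably remembers its old ligand, so two supposedly separate switches interfere.

A chloride channel mutant chosen for its permanently open slow gate still closes that gate frequently, distorting measurements of its fast gate. In both, an activity written off as gone goes on shaping results.

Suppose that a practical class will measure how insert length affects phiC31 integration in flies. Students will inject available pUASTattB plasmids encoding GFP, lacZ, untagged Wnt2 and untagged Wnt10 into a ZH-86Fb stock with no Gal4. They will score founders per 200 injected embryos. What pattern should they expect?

The design treats uninduced genes as mere lengths of DNA, yet leftover activity can dominate a sensitive readout.

- The supposedly lost hormone response or gate movement matches transcription without Gal4.
- The surviving activity matches basal hsp70 expression.
- Slow closures miscounted as fast ones match deaths miscounted as failed integrations.

The Wnt plasmids may therefore score low, even zero, regardless of length.

Untagged Wnt2 and Wnt10, as well as Wg, Wnt4 and Wnt6, can kill larvae or pupae in this vector, probably by leak. Wg succeeds in some labs, so have students check survival at each stage against GFP. Injecting more, diluting or cooling may not restore founders. Use harmless inserts to test length, and if the Wnt lines are wanted, build the whole set in one backbone with flanking gypsy insulators before the class begins.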